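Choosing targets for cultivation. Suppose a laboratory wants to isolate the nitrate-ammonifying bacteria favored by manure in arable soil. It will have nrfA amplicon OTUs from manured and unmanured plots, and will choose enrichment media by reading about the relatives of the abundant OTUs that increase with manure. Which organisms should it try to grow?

The shortlist depends on naming those OTUs, and FunGene's plain lineages leave many such soil sequences identified only as Bacteria. Classify them instead against nrfA references that include soil clones, with every rank prefixed by the sequence's gene clade. Far fewer remain unclassified, although whether labels or closer references produce the gain is unresolved, and greater accuracy is unproven. Record each OTU's clade and deepest supported taxon. Use supported taxa as leads for choosing media. A clone-only match identifies no organism, so list it by clade and choose broad enrichment conditions.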